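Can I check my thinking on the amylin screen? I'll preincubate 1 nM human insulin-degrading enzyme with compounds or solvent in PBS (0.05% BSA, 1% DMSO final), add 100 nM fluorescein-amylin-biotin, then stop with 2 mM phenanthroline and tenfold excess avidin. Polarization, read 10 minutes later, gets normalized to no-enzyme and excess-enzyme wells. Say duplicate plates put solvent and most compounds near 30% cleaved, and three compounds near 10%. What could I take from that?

What the reader senses is how far fluorescein rotates before it emits. Intact substrate is tethered to avidin and gives high polarization, while cleavage frees a small fragment and lowers it. An apparent inhibitor is therefore anything that keeps polarization high.

I wonder first about DMSO, which can change viscosity and fluorescence. At 1%, the viscosity change is only roughly 2%, tiny beside the effect of attaching a peptide to a protein of about 66 kDa. It is also the same in solvent and compound wells, so it cannot move three compounds by a fifth of the assay window. If nothing inhibited, I would expect everything near 30%, just where most compounds sit.

Could those three compounds produce the signal themselves? Blocking biotin binding or adding freely tumbling fluorescence would generally lower polarization and resemble extra cleavage, which is the wrong direction. Scattering precipitate or a fluorescent compound bound to albumin could raise it, but would have to contribute substantial light against 100 nM fluorescein, which is bright. That is possible for an occasional compound but is not my leading explanation, and total intensity from the existing reads should expose it. Nonspecific inhibition by colloidal aggregates is another possibility, though 0.05% BSA, in several-thousandfold molar excess over the enzyme, makes it less likely.

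I would take these as three reproducible primary hits that inhibit cleavage of labelled amylin by insulin-degrading enzyme. A control conversion of 30% leaves the assay responsive to rate, and falling to 10% means about two-thirds inhibition, or roughly 70% allowing for substrate depletion. The other compounds show little activity at the tested concentration. I would move the three into dose-response curves, with the usual confirmation by adding compound after the stop and testing unlabelled amylin, before claiming a potency or mechanism.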